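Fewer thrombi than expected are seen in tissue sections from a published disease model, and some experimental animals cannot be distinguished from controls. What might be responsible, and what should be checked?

My first suspicion is weak or uneven induction, particularly in animals resembling controls. Check reagent lot, dose and injection success, and match the paper's substrain, sex, age and anaesthetic.

If those are in order, check the following:

- Timing may be off. Thrombi may not have lodged yet, and fibrinolysis can clear small ones within minutes to hours. Collect at the published time and on either side of it.
- Sampling may miss patchy lesions. Count at least five evenly spaced levels, blinded, and report thrombi per tissue area for each animal.
- Staining may miss small thrombi, especially with H&E. Stain for platelets and fibrin alongside a known positive section.
- Perfusion may wash out fresh, loosely attached thrombi, though established ones generally stay. If you sample early, compare your usual preparation with unperfused, immersion-fixed tissue, each with its own controls. Retained plasma stains for fibrinogen, so count only discrete aggregates confirmed by platelet or fibrin-specific staining.
- Controls may be inflated by postmortem clots, so fix promptly and handle all groups identically.

The quickest way to separate these is an independent measure in the same animals, such as platelet count or plasma thrombin-antithrombin complexes. Abnormal values with empty sections point to timing, collection or detection, whereas normal values suggest failed induction.

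If it remains unclear, use intravital imaging or a fibrin western, and ask the authors how many of their animals failed to respond. Don't exclude animals on low counts alone.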